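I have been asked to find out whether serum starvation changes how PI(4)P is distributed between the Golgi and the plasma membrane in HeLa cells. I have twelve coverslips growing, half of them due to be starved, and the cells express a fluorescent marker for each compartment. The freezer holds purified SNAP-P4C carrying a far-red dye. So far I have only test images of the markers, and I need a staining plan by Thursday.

My instinct is to use digitonin for the Golgi and saponin for the surface, but that habit comes from antibodies. Recombinant P4C shows both pools, plus endosomes, in one preparation. Dividing the coverslips would cost me the comparison within each cell, so all twelve get the same treatment.

I will add 37°C PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde, leave it for 20 minutes at room temperature, rinse twice and quench for 20 minutes with 50 mM ammonium chloride. On ice, I will wash with 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2, then stain for 45–60 minutes in that buffer with 0.5% saponin, 5% BSA and 500 nM probe. After three cold washes, I will post-fix in 2% paraformaldehyde, 10 minutes cold and 10 at room temperature, then quench, rinse and mount.

My readout is each cell's mean Golgi intensity divided by its mean plasma membrane intensity, both background-subtracted. Detection efficiency may differ between membranes, so I will call this a relative index and check that GSK-A1 raises it.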